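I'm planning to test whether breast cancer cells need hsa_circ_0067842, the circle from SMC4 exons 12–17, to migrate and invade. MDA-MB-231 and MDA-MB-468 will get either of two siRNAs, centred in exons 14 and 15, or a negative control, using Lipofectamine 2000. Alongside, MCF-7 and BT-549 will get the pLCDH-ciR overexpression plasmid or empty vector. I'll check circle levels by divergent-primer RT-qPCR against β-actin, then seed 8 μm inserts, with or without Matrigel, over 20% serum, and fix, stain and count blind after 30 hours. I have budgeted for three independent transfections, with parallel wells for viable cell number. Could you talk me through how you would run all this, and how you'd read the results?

I first ask what these siRNAs can bind. Exons 14 and 15 are in both the circle and linear SMC4 mRNA, so both siRNAs should cut both transcripts. SMC4 is a core condensin subunit, and losing it could readily impair division and movement. Agreement between the siRNAs wouldn't reassure me, since they share the problem. Divergent primers would miss it, and steady viable counts wouldn't exclude an SMC4 effect on motility.

The plasmid worries me less, since these exons can't encode full-length SMC4, though it can yield linear by-products. Even a clean gain in invasion, however, would show only that extra circle promotes it, leaving the requirement untested.

As planned, I'd expect lower circle, lower SMC4 and probably fewer crossing cells, with no way to assign the cause. I'd therefore order two offset siRNAs spanning the exon 17-to-12 back-splice, plus a control matching only half the junction. At about 48 hours, I'd measure the circle, linear mRNA using primers outside exons 12–17, and SMC4 protein in both arms, confirming the circle by junction sequencing and RNase R resistance. I'd then seed equal viable numbers in serum-free medium over your 20% serum, check that 30 hours doesn't saturate the membranes, and run the viability wells over the same period. If both junction siRNAs reduce crossing with SMC4 and cell number steady, I'd conclude that the circle contributes, especially if a resistant circle rescues it. I'd claim a specific invasion effect only if Matrigel counts fall proportionally more than uncoated counts.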